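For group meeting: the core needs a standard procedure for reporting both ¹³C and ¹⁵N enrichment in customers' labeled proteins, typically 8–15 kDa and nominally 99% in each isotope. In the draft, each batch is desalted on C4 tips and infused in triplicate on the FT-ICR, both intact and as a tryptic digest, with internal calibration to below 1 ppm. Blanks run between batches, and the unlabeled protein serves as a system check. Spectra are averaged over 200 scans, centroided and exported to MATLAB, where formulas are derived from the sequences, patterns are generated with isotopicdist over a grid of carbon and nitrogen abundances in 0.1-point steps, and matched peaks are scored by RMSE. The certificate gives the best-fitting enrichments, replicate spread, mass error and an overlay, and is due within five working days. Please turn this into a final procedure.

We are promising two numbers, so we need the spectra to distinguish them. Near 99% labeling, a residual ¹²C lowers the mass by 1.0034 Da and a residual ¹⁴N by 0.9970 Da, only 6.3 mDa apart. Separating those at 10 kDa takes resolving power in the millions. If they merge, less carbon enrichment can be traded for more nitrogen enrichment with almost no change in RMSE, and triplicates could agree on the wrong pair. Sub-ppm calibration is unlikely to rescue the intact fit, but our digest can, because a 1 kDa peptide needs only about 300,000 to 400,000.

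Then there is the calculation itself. We calibrate the instrument, but what checks the simulated masses where we actually use them? Our unlabeled protein tests only natural abundance. What happens near full enrichment could not be predicted and has been observed experimentally. With edited abundances, isotopicdist can be off by more than 5 ppm for peptides and 15 ppm for proteins. The evidence is thin and the cause unsettled, so no fixed correction is justified, but comparison with a hand-calculated mass would reveal it.

We will keep the preparation, triplicates, controls and deadline, and generate patterns with a direct centroid calculator such as emass. Before release, its 100% simulation must agree well within 1 ppm with the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. We will then fit large, intense peptides with a 1 ppm matching tolerance, using the intact spectrum as support. The certificate will give separate enrichments, spread, mass error and overlay when the RMSE minimum is compact, and only combined enrichment when a valley remains.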